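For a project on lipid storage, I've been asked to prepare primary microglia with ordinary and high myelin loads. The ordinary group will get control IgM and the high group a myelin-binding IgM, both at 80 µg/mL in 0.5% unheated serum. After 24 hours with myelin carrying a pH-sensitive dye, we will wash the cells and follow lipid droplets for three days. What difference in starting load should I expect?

The word "ordinary" bothers me. We are attaching it to cells that receive a substantial dose of something, purely because that something is sold as a control. When a stand-in for the normal state has activity of its own, the groups may separate nicely while both sit somewhere other than their labels say.

I do expect more fluorescence with the myelin-binding IgM. Yet if the control slows ingestion, my "ordinary" and "high" groups might really be low and nearly ordinary. I would overestimate the extra load, and we could spend months describing normal droplet handling as a response to overload.

As it happens, control IgM can leave 24-hour myelin uptake below vehicle, and in primary microglia that drop may account for much of the gap. Nobody has established why, and the observation comes from one laboratory's control product, so I can't forecast a number for ours.

Ordinary loading has to be defined by cells given myelin and matched buffer. I'll include those alongside both IgMs on every plate, image at two-hour intervals, and compare areas under the curves in at least three independent preparations, with intervals calculated on log ratios. The high group earns its name only if its ratio to vehicle has an interval above 1. I'll report where the isotype falls relative to vehicle, and use the antibody-to-isotype ratio to judge whether any extra loading is particular to our antibody.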